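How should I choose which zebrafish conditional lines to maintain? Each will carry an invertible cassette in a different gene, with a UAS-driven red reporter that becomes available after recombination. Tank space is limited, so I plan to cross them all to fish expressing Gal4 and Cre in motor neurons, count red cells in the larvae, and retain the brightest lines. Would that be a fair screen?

Your screen could reject good lines as broken. In Drosophila, FlpStop reporters in Gad1 and VGlut stay dark in adult Mi1 neurons yet work elsewhere, while those in ChAT and Rdl label most Mi1 cells. That is established only in flies, so treat these steps as precautions for fish. Add an independent green motor neuron marker, and score red among green for each line in several larvae. Retest dark lines with broadly expressed Gal4 and Cre. Keep any that turn red, and check the others' cassettes by PCR before freeing their tanks.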